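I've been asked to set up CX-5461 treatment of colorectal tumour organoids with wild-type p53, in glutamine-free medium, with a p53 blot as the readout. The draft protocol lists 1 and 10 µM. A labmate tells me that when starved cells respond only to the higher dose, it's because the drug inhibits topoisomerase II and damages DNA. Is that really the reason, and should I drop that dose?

That explanation is possible, but it hasn't been demonstrated. Nor would a p53 rise at 10 µM prove nucleolar stress.

What is known is that glutamine-deprived HCT116 cells show neither a pre-rRNA drop nor p53 induction at 1 µM, and show both at 10 µM. I'll have to find out whether organoids follow suit. Dropping the higher dose could leave me mistaking too little drug for a defective pathway.

So I'll compare vehicle, 1 and 10 µM with and without glutamine, starting with 16 hours of deprivation and 8 hours of drug. AMG 232 will be my positive control. Alongside the blot, I'll quantify the pre-rRNA 5′ external transcribed spacer by RT-qPCR, against each medium's vehicle.

If 1 µM shifts both, it stays. If it shifts neither, 10 µM is my first candidate, and I'll use it if both respond. A rise in p53 alone would send me to measure γH2AX for DNA damage. I'll keep both doses in the pilot and call the response nucleolar stress only if depleting uL5 or uL18 removes it.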